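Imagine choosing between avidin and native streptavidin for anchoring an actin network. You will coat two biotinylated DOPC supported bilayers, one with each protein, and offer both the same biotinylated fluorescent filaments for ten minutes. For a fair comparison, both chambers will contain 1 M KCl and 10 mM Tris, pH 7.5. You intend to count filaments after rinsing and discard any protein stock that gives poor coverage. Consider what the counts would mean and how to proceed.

The telling detail is that avidin is being judged at 1 M KCl.

**1. Would an empty avidin chamber show that the stock is bad?**

It would not. On these bilayers at pH 7.5, sound avidin binds hardly any actin in ten minutes at 1 M, yet builds a dense layer within minutes at 50 mM. Native streptavidin performs well at 1 M and poorly at low salt, so the shared buffer favours it.

**2. Why does salt affect avidin this way?**

A likely contributor is that salt screens the attraction between positive avidin and negative actin. That attraction might help filaments reach the biotin pockets or might only make them stick nonspecifically.

**3. How should you make the choice?**

Load each protein's surface for ten minutes at both salts, alongside controls blocked with free biotin after coating. Rinse in matching buffer and count. Recount after any move to a different working salt. Choose a pairing with lasting coverage and a bare control, and if neither protein provides one, try neutravidin, which loads at either concentration.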